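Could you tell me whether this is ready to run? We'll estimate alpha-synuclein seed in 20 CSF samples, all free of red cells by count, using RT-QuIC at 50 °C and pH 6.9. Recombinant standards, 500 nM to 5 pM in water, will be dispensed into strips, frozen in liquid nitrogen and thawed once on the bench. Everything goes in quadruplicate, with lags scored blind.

Blood would be most people's first question, but your cell counts dispose of it. I would hold the run because the calibrators differ from the specimens in both their liquid and their preparation. A time can stand for a quantity only if equal quantities react equally fast, and either difference can upset that.

Your strips are the weak point. Even one thaw can markedly accelerate fibrils already diluted in water, probably by breaking them into more growing ends, and five do more. Quickened standards would push your patients' estimates down. Because the lowest standards gain most, no single offset would repair the curve.

Keep the concentrate in single-use aliquots, and build the curve in seed-negative CSF, where these fibrils show no obvious change even after five cycles. Make any water dilutions on the day, and log freezing before and after dilution separately. Then put one identical dose into several donors' negative CSF, next to fresh water. Laboratories differ on whether CSF helps or hinders seeding, so you need your own direction and spread. Allow a longer run, and describe quantities across patients as approximate.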